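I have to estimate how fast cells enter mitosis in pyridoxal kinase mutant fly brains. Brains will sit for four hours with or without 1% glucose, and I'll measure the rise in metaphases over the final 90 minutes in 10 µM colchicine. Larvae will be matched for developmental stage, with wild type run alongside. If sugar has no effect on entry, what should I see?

Mutants may develop slowly, but stage matching takes care of that. The weak point is that I'm inferring inflow from what piles up behind a block. That works only if the block is equally tight everywhere, because a leak looks just like a slower supply.

Colchicine is my block, and it leaks in this mutant when glucose is present. Some 40% of mitotic cells hold on to their spindles, and a portion reach anaphase. I should expect less accumulation there even with unchanged entry, and could wrongly announce that sugar slows division.

I'll put 1.7 mM tyrosine in all groups for the whole incubation, which about halves the resistance. It doesn't detectably affect chromosome breakage, unlike pyridoxal phosphate, which tightens arrest while rescuing the damage. I still need to check that tyrosine leaves entry alone. Since the leak won't close fully, I'll count surviving spindles by tubulin staining, and confirm any apparent slowing by live imaging without colchicine.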